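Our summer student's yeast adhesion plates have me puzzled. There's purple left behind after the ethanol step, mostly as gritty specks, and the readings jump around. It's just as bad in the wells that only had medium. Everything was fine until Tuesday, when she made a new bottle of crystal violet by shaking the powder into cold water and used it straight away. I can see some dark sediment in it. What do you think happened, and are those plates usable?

The new stain almost certainly contained undissolved crystal violet. Particles settled in the wells, survived rinsing, and dissolved unevenly in the ethanol, which explains the specks in the medium-only wells too.

I'd repeat the plates stained with that bottle, since blank subtraction can't correct such a variable background. The earlier plates should be fine.

- For 100 mL of 0.1% stain, stir 0.1 g into water for an hour or more, until dissolved. If your usual recipe includes ethanol, dissolve the powder in that first.
- Filter through paper or a 0.45 µm membrane, and store at room temperature in the dark.
- Stain a few medium-only wells before using it on samples. Low, even readings with no specks will confirm the fix.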